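Electrical recording is meant to identify a cell's ion channels. Proton channels are recognised partly by the voltage at which their current reverses. In tiny suppressor cells from mouse tumours, leak drags that voltage toward zero, so the standard requirement would probably reject many valid recordings.

Absorbance ratios are meant to identify usable DNA. Yet soil-kit extracts of coffee roots can have dreadful ratios and still amplify, because contaminants that absorb ultraviolet light need not inhibit polymerase. Both tests demand something that a whole class of good samples lacks.

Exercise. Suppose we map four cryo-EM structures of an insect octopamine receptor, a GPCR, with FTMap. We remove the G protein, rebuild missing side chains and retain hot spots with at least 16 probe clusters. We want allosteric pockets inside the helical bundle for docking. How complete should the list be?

Solution. A pass mark from one class of targets is being applied to another, which risks excluding real cases that give modest signals. Here the cluster count stands in for reversal voltage or purity, and weakly scoring pockets for the rejected samples. Suspect an incomplete list.

The 16-cluster mark comes from soluble proteins and does not transfer to GPCR allosteric pockets. Even interior ones can bind potent ligands with only 7 to 13 clusters, probably partly because other sites compete for probes.

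Keep pockets in the top three of either FTMap or its companion program FTSite, in any structure. Before discarding one, sum adjacent hot spots in its cavity and rerank. Since performance on this insect receptor is unknown, check that the procedure recovers known modulator sites in its closest characterised relatives.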